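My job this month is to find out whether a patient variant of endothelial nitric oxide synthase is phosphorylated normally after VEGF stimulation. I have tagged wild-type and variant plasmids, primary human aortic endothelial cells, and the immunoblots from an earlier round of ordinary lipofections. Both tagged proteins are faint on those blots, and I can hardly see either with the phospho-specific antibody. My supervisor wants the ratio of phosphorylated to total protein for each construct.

A hasty ratio from these blots would mostly measure background, and I could call the variant unresponsive simply because there is too little of it to see. I need better expression first.

Adding plasmid is an unreliable fix. These cells probably detect it through cGAS–STING, and TBK1 and IKKε then drive an interferon response that suppresses the transgene. Blocking those kinases with MRT67307 should give me around four to five times as much protein.

I can stay in complete growth medium. In 12-well plates, I will seed 80,000 cells per well, aiming for 80–90% confluence the next day. At 2.5 µg per million cells, each well needs just 200 ng DNA. That goes into 100 µL Opti-MEM with 0.4 µL P3000, is combined with 1.5 µL Lipofectamine 3000 in another 100 µL, and stands for 10 minutes.

I will bring the wells to 5 µM MRT67307 and add the complexes straight away. Four hours later, or earlier if I see stress, I will rinse them off, since a night in complexes can kill the cells even with the drug. **The replacement medium must also contain 5 µM MRT67307**, or I lose the benefit. At 24 hours I will wash into drug-free medium, and at 48 hours I will stimulate and lyse. The protein persists over that day, and I do not want a kinase inhibitor present while measuring phosphorylation.

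For this donor, I will first try zero to 5 µM at 200 and 400 ng, blot, count reporter-positive cells, and take the lowest adequate doses that leave healthy cultures. Wild type, variant and empty vector will then get identical treatment.

Recovery after washout has only been inferred, so I will check that the wild-type protein localizes properly and responds to VEGF, and that the endogenous enzyme responds as it does in untreated cells. Then I can calculate the ratios.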